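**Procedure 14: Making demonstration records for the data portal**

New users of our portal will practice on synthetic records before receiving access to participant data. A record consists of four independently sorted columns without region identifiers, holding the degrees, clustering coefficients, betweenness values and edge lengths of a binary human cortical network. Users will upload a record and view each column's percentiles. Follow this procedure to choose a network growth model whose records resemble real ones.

Select the model by max(KS) in the standard way. That score causes trouble when a project draws conclusions about wiring rules or anatomy, since a low value can coexist with misplaced hubs and missing long connections. Portal records contain only sorted, unlabeled columns, so a connection's location has no further bearing on them once the distributions match.

1. Give each candidate the reference network's nodes and edge count. This makes the synthetic columns the right length.
2. Generate networks over a range of parameters and extract the four columns. Repeat each setting, because growth is stochastic.
3. Compute the Kolmogorov–Smirnov distance between each column and its real counterpart. This is the greatest gap between their cumulative distributions, so it bears directly on the percentiles users will see.
4. Take the largest of the four distances for each network. A record is then judged by its least realistic column.
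5. Choose the model and parameters with the lowest average of that maximum, and export their records to the demonstration account.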